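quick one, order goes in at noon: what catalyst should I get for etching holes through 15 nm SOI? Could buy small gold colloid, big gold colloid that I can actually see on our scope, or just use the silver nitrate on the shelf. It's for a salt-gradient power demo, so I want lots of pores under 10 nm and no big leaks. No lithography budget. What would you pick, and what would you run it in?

Get the small gold: citrate-stabilized spheres, about 20 nm, with no PEG or PVP coating. Particles wider than this film is thick can leave pores well below their own size, so under 10 nm is realistic. Add a bottle of 40 nm for comparison if you can, but skip 10 nm, which sinks through and leaves larger pores. Big gold works too but gives far fewer particles per mL, and silver nitrate deposits irregular, merging particles that invite leaks.

I'd start with 5 mL of water, 10 mL of 48% HF and 30 µL of fresh 30% peroxide (about 20 mM), unstirred at room temperature. Keep the peroxide this low, because in thin SOI an excess can drive the gold sideways, cutting long, leaky slits. This bath needs HF training, plastic vessels, a suitable hood, full protective gear, calcium gluconate and someone nearby, since even a small splash can be life-threatening.

Strip the native oxide in 1% HF for 30 to 60 s, cover with colloid for 10 to 30 minutes, then rinse. Don't let the drop dry, because clumps make big holes. If little sticks, acidify a fresh aliquot to pH 3 to 4, and discard it if it turns blue. Etch test pieces for 15, 30 and 60 s, rinse well in water and dry from isopropanol without sonicating. Keep the shortest time that opens pores.

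Begin with a few particles per square micrometer and work up, keeping the windows small. HF hollows the buried oxide under every pore, and merged cavities can lift the film, so confine the gold to the window area if you can. On a sparsely coated test piece those cavities often show as optical halos, letting you check the etch on your own scope. Elongated halos suggest slits, so confirm by SEM and halve the peroxide at fixed HF.

For the demo, try 1 M against 1 to 10 mM KCl, with a gold-free etched chip as the leak control. Use salt bridges or subtract the Ag/AgCl electrode offset, which otherwise looks like membrane power. High conductance with almost no corrected voltage suggests a leak or oversized pores, so cut the loading and etch time first.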